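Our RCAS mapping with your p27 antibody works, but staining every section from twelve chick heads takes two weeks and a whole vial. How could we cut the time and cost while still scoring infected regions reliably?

I would stain every tenth section and titrate the antibody, which together should bring the job down to a few days and a small fraction of a vial. RCAS spreads to neighbouring dividing cells, so infection usually forms patches much wider than one section.

Cut only the region you need, at 12 to 14 µm, and deal the sections across ten sets of slides, with several per slide. Each set then samples the head every 120 to 140 µm. Stain one set and keep the rest at -80°C if they are cryosections. For small structures, patch boundaries or heads that appear negative, go back and stain an intervening set.

Before committing, use the heads you have already mapped as a free test. Rescore them blind using every fifth, tenth and twentieth section, and take the widest spacing that gives the same calls as the full series. Score each anatomical region against fixed cutoffs, such as under 10%, 10 to 50% and over 50% positive area, from low-power images at constant exposure.

For the titration, try your current concentration and two, four and eight times more dilute, overnight at 4°C, and choose the weakest that still shows sparse infection clearly. About 100 to 150 µl covers a slide under a Parafilm strip in a humid box. Stain all twelve heads together with a known positive and an uninfected control. A fluorescent secondary saves steps if you currently use DAB.

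Even specific-pathogen-free embryos can make endogenous Gag in patches that mimic infection, and flockmates differ, so a negative control cannot clear the other heads. Check a spare set with antiserum to your vector's envelope subgroup, validated on infected and uninjected tissue, or a subgroup-specific gp85 in situ probe. If p27 marks extra regions, map by envelope instead.

If antibody cost is still limiting, the mouse anti-Gag monoclonal AMV-3C2 from DSHB is inexpensive, but it also detects endogenous Gag. Compare it with p27 on adjacent sections first. If cutting is the bottleneck, co-injecting RCAS-GFP lets you discard missed injections before embedding. Use a different envelope subgroup to avoid interference, and remember that it confirms delivery without mapping your experimental virus, which will also stain indistinguishably from it with p27.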